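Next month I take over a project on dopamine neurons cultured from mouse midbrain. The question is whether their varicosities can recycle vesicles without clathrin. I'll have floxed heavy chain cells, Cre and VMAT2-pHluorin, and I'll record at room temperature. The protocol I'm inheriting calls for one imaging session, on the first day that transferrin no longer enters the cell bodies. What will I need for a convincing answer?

I'll need more than one session, and I'll need to measure clathrin itself. Hippocampal cultures show why: at room temperature, a roughly 75% somatic loss shuts down most transferrin entry while sparing retrieval, and a roughly 90% loss hits both hard. I can't assume those thresholds for dopamine neurons, especially as labs don't agree even about hippocampal ones. Still, transferrin alone can't assure me that I've gone far enough.

So I'll check with daily samples until staining shows about 90% loss, however long that takes here. For each, I'll quantify clathrin in somata and varicosities, along with uptake and peak-scaled pHluorin recovery, then graph both against what remains.

A block counts if wild-type heavy chain reverses it, acid quenches the stranded signal, and AP2 and dynamin haven't dropped. I'll reserve any claim of direct involvement until I've tried acute inactivation.

Curves that drop together would let me keep the inherited protocol. Persistent recycling gets reported as tolerating my measured loss. A rescued block appearing only near 90% means I call recycling clathrin-dependent and move our recordings to that depth.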